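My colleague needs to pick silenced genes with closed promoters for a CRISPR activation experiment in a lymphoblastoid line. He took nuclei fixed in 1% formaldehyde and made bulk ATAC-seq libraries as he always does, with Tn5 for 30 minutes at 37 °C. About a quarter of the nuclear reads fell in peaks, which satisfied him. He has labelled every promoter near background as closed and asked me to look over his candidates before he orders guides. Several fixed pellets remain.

I would hold the order. Calling a promoter closed requires good contrast with background, and his incubation probably gave some away. It was designed for native nuclei, whose start site enrichment suffers at higher temperature. Once nuclei are fixed, 55 °C typically yields about one and a half times the enrichment of 37 °C. Some of his candidates may therefore be modestly open. His reads-in-peaks figure offers little reassurance, because it is nearly blind to this difference.

He should divide a remaining pellet, tagment the portions for half an hour at 37 °C and 55 °C, and reverse the crosslinks identically. For each library, he should take the highest aggregate coverage around transcription start sites and divide by coverage 2 kb distant, then inspect his candidates at equal nuclear depth. This check matters because the supporting evidence is still modest.

If contrast improves, he should rebuild the list entirely from 55 °C libraries. He will need extra sequencing to offset their greater mitochondrial content, but their slightly poorer enhancer coverage should not affect his choices.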